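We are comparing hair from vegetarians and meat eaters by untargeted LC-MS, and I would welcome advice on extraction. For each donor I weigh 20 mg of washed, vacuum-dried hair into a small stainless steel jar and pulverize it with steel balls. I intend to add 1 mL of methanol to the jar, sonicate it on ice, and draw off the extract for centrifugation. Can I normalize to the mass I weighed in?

Yes, go ahead as planned. Extracting in the grinding vessel causes trouble when steel beads have scratched a plastic wall, from which solvent then releases contaminants. Your jars are steel, so that source is absent, and moving the dry powder would only waste sample.

Add the methanol directly, sonicate for an hour, centrifuge, and take a fixed volume of supernatant. Since all the hair is extracted, divide each intensity by its starting dry mass. Clean the jars and balls between donors, and run your usual procedural blanks.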